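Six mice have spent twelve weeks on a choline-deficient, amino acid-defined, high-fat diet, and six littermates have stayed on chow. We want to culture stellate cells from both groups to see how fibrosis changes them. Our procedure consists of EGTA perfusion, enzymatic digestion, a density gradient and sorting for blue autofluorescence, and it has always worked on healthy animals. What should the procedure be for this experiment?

A culture inherits whatever the liver contained. This diet probably lets gut bacteria reach the liver, and digestion would release them into even perfectly filtered solutions. It follows that every buffer from digestion onward needs penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Some bacteria may survive, so keep antibiotics in the medium, and treat controls identically.

Likewise, a blue gate collects anything blue, including fragile, droplet-rich cells that also fluoresce green. Therefore, gate these separately against chow under 488 nm excitation. They appear to be stellate cells, so fibrosis need not mean droplet loss, but check desmin, CD45 and F4/80.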